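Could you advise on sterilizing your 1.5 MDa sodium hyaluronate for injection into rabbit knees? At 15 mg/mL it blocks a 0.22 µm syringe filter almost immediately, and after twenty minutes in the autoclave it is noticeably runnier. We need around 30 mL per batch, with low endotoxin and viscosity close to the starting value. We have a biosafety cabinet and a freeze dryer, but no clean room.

I'd filter it dilute, freeze dry it aseptically and reconstitute at 15 mg/mL. Your current solution is too viscous for a syringe filter, and autoclaving shortens the chains.

- For 30 mL you need 450 mg, so start with about 550 mg of low endotoxin powder. Dissolve at 1 mg/mL in water for injection, mixing gently overnight at 4 °C. Avoid saline, since drying concentrates the salt.
- Bring it to room temperature and pass it through a 0.22 µm PES vacuum unit in the cabinet. Trial a small volume first, diluting further if it stalls.
- Dry in preweighed sterile containers with 0.22 µm vented caps, because the dryer isn't sterile. Freeze in shallow layers and allow two to three days.
- Reweigh, add sterile, endotoxin-free PBS in the cabinet, and rock cold for a day or two before filling syringes.

Filtration won't reliably remove endotoxin, so use pyrogen-free plastics or glass baked at 250 °C for at least 30 minutes. Test each batch for sterility and endotoxin, including a spike recovery control, and compare viscosity with untreated material at the same concentration in the same buffer.

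If drying is impractical, a shorter, validated autoclave cycle in neutral buffer with prompt cooling reduces the damage, though some thinning remains. If you don't need this exact material, prefilled clinical hyaluronan syringes of similar molecular weight are the easiest option.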